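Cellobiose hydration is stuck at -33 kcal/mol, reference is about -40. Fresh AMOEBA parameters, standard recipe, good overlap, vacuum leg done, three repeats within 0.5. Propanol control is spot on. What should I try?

I would first check whether the recipe scaled your hydroxyl oxygen quadrupoles, usually by 0.7 or sometimes 0.6. That adjustment was tuned on simple alcohols, so propanol can be right while cellobiose is undersolvated. Shrinking the quadrupoles weakens hydrogen bonding to water, costing roughly 1 kcal/mol per hydroxyl. Across eight hydroxyls, that could cover your whole gap.

Compare the final multipoles with the unscaled gas-phase values. If they were scaled, divide every component of the affected quadrupoles by that factor and calculate the free energy of switching parameter sets in both water and vacuum. Three to five windows per phase should show how much you recover, which may depend on how your multipoles were derived. Validate against quantum water dimer energies and recheck the torsions before adopting the change. Keep the scaling for propanol, and check diffusion before using full quadrupoles in concentrated sugar solutions, where they can slow it too much.

Next, suspect multipoles fitted to one internally hydrogen-bonded conformer, or torsions that overstabilize it. Compare open and closed conformer energies with quantum results, and refit across several conformers if they disagree. If water dimers remain underbound, revisit the hydroxyl van der Waals terms.

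Tight repeats can also share a conformational trap. Restart from different linkage and hydroxymethyl rotamers, and use replica exchange if the answer moves. Focus on the water leg, since finding a better vacuum minimum would widen your gap.

Before tuning anything to reach -40, check its origin. Cellobiose is essentially nonvolatile, so that value is probably indirect or calculated and could be off by several kcal/mol. Glycerol would make a more telling control.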